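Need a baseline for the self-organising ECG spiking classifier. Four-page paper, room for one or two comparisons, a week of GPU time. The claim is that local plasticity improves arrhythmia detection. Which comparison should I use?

Use the same spiking network with plasticity switched off, because that directly tests your claim. Keep the architecture, spike encoding and initial weights the same, and train a fresh readout for each version. Give the frozen network an equal tuning budget, especially for weight scale, so that it fires at sensible rates and is a fair opponent.

Choose the second comparison according to the objection you most need to answer:

- My pick, if the network is recurrent and plasticity shifts its excitation/inhibition balance, is a never-trained random network with inhibition scaled to the final balance. Freeze it, check that firing rates, irregularity and correlations match, and refit the readout. If it ties, balance suffices, and if it loses, that supports learned structure. Shuffling trained weights within each connection type is also cheap, but can leave strongly driven cells under-inhibited, so a collapse may only reflect damage.
- A small 1D CNN is better if the venue is clinical or applied, where readers will want a conventional reference point.
- The same spiking network trained with surrogate gradients is better if you present local learning as an alternative to backpropagation.

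Spend about a day on setup, two on tuning and three on five to ten paired seeds, keeping one spare. Report the paired difference with a confidence interval, using macro F1 and per-class sensitivity and precision, since normal beats dominate accuracy.

Split by patient, because sharing a patient's beats between training and testing inflates scores. For MIT-BIH, use the standard DS1/DS2 split and keep DS2 out of both tuning and unsupervised learning.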